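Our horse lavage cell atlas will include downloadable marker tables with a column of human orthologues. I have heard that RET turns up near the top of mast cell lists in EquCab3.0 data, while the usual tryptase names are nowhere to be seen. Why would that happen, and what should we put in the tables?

Most likely, a tryptase gene received the symbol RET. Its protein is described as closely resembling human tryptases, though which paralogue or paralogues supply the counts remains unsettled.

Align your own annotation's RET protein with NP_003285.2 and NP_077078.5, since atlas users will copy whatever you publish. A kinase of approximately 1,100 residues stays RET. If it closely matches these tryptases at approximately 275 residues, has the His-Asp-Ser triad and is counted in mast cells, publish it as "tryptase (annotated as RET)" and replace human RET with the tryptase family in the orthologue column.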